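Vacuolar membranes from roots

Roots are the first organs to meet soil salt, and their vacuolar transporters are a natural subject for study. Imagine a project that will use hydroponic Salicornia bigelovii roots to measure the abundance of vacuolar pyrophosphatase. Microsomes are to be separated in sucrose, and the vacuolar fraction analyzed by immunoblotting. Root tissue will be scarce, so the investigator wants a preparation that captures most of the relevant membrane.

Spend one aliquot on finding out where the membrane goes. The standard preparation keeps only what floats on 22% sucrose, roughly 1.09 g/mL. Yet shoot tonoplast of this species settles overnight at 26–31% sucrose, an estimated 1.12 g/mL, dense enough to enter such a layer. Whether root tonoplast does likewise is unknown, and examining the top band alone cannot reveal what has passed beneath it.

Centrifuge the aliquot on the ordinary 22% step and recover three samples: the top band, the solution under it and the pellet. Load an identical proportion of each, for example 2%, because equal protein loading reports enrichment rather than recovery. Probe for V-ATPase to follow tonoplast, and for contaminant markers such as plasma membrane H⁺-ATPase.

A top band with most of the V-ATPase and few contaminants justifies using the step throughout the project. With any other result, spin the root microsomes through continuous 20–45% sucrose for 14 hours at 100,000 × g and 4°C, blot the fractions, and combine those where V-ATPase peaks.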